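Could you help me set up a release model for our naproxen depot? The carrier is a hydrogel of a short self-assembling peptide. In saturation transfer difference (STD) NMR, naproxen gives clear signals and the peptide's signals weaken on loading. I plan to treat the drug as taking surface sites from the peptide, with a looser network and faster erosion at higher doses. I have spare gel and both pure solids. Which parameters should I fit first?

Establish the model's compartments before fitting anything. Your site balance assumes a fixed capacity, which fibres lack. Naproxen may be entering them and adding solid, despite its visible exchange. Peptide STD can weaken through either slower release or a bigger dissolved pool, so you could be modelling a loose network when yours has tightened.

Start with a mass balance on loaded and blank gels containing equal peptide. After the signals settle, take fully relaxed proton spectra with a coaxial standard. For both drug and peptide, 1 − visible concentration/total concentration gives the solid fraction.

Identify the solid drug by carbon-13 cross-polarisation magic angle spinning (CP/MAS), leaving the gel wet so that nothing precipitates through drying. Broad naproxen peaks suggest incorporation. Sharp ones matching the pure solid, with additional powder reflections, call for a crystal dissolution term.

Collect STD at saturation times from 0.25 to 6 seconds, irradiating a network-only position such as 0 ppm, referenced to 40 ppm. Fit (I₀ − Isat)/I₀ = STDmax[1 − exp(−kt)] and compare STDmax × k, which reduces relaxation and rebinding bias.

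Now choose the model. Drug STD with broad CP/MAS peaks warrants a co-assembled compartment, and possibly a stiffer matrix if solid peptide has increased. Weak STD without those peaks favours surface contact, perhaps with unchanged mechanics. Absence of both favours free drug. Assume softening only if dissolved peptide rises, and then check gelation kinetics for impeded nucleation or growth.

Verify with proton T₁ across the melting range. Incorporated, exchanging drug should follow the peptide, with similar values that separate on melting. Strong negative drug–peptide nuclear Overhauser effects would also indicate association.

This reasoning has a small evidence base, and STD cannot see drug that exchanges too slowly. Measure modulus, erosion and release directly, and avoid building parameters on STD or modulus differences near 10%.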